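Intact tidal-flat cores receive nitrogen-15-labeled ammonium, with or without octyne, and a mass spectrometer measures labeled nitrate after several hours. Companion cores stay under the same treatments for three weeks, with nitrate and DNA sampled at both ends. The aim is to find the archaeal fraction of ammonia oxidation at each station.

Labeled nitrate looks identical whichever group oxidized the ammonia. Let archaea supply fraction a of the control rate, and let bacteria retain fraction f of their activity under octyne. With negligible growth and unaffected archaea, the treated-to-control ratio is R = a + f(1 − a), so a = (R − f)/(1 − f).

Reading R as a requires f = 0, yet f can be substantial in sediment. Check the companion cores for bacterial amoA growth under octyne, and estimate f per station by jointly modeling nitrate and growth. Otherwise, R is only an upper bound.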